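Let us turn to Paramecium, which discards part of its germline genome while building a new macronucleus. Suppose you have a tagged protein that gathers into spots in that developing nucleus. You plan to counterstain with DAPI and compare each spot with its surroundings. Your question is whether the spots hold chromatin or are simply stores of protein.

A dark spot would not settle that question. In another ciliate, Tetrahymena thermophila, the Pdd1p-marked heterochromatin bodies of new macronuclei look faint with DAPI 14–16 hours after mating types are mixed. Yet they contain DNA, and an anti-DNA antibody lights them up. The same behavior is unproven in Paramecium, but that antibody is the place to start. Check that its signal disappears after DNase treatment and when you omit it, and describe relative staining rather than DNA concentration. Run that stain before calling any spot a protein store.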